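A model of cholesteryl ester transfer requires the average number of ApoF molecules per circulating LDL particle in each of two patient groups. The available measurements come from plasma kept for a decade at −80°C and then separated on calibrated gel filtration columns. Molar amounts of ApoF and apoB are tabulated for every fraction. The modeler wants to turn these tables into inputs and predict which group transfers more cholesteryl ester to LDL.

Let L be the ApoF originally on LDL. Frozen storage releases a fraction f, leaving (1 − f)L there and producing fL at about 96 kDa. After a decade, f approaches one, so LDL fractions alone give almost nothing. The 470 kDa HDL-associated pool appears stable and is excluded. Adding the other two peaks cancels f:

**LDL peak + 96 kDa peak = (1 − f)L + fL = L.**

The model input is L divided by whole-LDL-peak apoB, both in moles. Support for this reconstruction is limited, so verify that fresh plasma lacks the 96 kDa peak.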